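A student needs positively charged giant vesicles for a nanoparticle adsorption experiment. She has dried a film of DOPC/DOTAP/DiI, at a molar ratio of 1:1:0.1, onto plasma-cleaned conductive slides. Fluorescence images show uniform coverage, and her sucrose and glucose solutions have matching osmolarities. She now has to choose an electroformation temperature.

1. Most people would try room temperature first. Is that appropriate?

Yes. Her mixture forms fluid, separable bilayers there.

2. When would that choice fail?

It fails for equimolar DOPE/DOTAP carrying about 5 mol% aromatic dye. That combination develops nonlamellar structures from roughly room temperature upward and needs swelling near 3 °C.

3. Which detail decides her case, and what should she do?

Her neutral lipid is DOPC, which strongly favors bilayers. She should electroform on the bench as usual, adjust the field if necessary, and count the settled vesicles.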